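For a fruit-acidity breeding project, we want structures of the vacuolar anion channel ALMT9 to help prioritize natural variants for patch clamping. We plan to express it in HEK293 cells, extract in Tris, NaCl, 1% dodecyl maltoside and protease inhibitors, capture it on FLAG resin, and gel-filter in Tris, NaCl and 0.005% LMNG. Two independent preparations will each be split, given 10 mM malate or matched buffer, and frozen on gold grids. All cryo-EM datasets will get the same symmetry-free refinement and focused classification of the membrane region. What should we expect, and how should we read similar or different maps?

You will probably see a dimer, and quite possibly much the same pore with and without malate. ALMT9 responds to voltage as well as cytosolic malate, and a micelle has no membrane potential. Malate added after gel filtration will not be washed away, although weak binding could leave it hard to see.

The larger risk is what travels with the protein. Dodecyl maltoside and LMNG are mild enough to let tightly bound HEK293 lipids survive both columns. Once the bilayer is gone, those lipids, or detergent, could slip between the membrane helices and lodge in the conduction pathway. I cannot be sure this will happen, but a plug could exclude malate and hold both samples in one conformation. It could also prop the helices apart, so that a blocked pore looks open when only protein is modelled, while a headgroup passes for bound malate.

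Symmetry-free refinement removes the worry of averaging an asymmetric occupant into a false axial feature, and focused classification may separate occupied from empty pores. Splitting each preparation controls for batch differences. However, both preparations would carry the same lipids, so agreement cannot establish that a state exists in the vacuole.

Go ahead, but before assigning states, inspect each class's unsharpened map and half-maps for elongated density running from the pore through side openings towards the micelle. Treat such classes as lipid- or detergent-occupied, with their physiological role unresolved. Similar maps would not show that malate has no effect, particularly if both are plugged. Reproducible differences would suggest a malate response, possibly through lipid displacement, without proving opening. Rank variants lining any side openings alongside those in the pore and candidate malate sites, and let patch clamping decide which matter.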